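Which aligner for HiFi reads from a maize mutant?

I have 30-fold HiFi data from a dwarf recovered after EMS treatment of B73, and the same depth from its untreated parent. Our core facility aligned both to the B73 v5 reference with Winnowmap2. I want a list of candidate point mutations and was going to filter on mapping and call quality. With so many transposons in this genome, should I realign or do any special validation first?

You can keep those alignments and filter as planned.

Transposons become a serious source of confident false calls when the sequenced plant carries a lot of DNA that the reference does not. Those reads have no true destination, so they pile onto related copies and pass mapping-quality filters. With an unrelated inbred, that would be a reason to prefer minimap2 and to trace errors using simulated reads.

Your mutant, however, came from B73, and you mapped it to B73. EMS mostly changes single bases, so practically every read has a proper home. Repeat content alone gives you no reason to realign.

Call the mutant and parent together with GATK HaplotypeCaller as diploids. Remove sites whose quality by depth is under 2, raising that to 5 for one-base indels. Subtract variants shared with the parent, which takes care of most stock differences and reference errors. Then prioritize G-to-A and C-to-T changes that alter coding sequence or splice sites, looking for homozygous ones if the trait is recessive. Confirm your best candidates by checking that they segregate with dwarfing.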